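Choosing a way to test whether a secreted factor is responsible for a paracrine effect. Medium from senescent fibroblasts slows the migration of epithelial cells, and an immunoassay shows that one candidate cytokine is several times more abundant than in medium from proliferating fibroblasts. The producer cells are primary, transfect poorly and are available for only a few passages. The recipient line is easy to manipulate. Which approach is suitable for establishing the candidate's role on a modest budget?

Use a neutralising antibody against the cytokine in the conditioned medium, which avoids manipulating the fibroblasts. Preincubate for an hour at 37 °C with azide-free antibody, typically 1 to 10 µg/mL, and compare with a matched isotype in both senescent and proliferating media. Migration restored to the proliferating-medium isotype level indicates that the cytokine is required. If the antibody slows the control, titrate down in twofold steps in both media, since cells may need some cytokine and full blockade could hide a rescue.

Then add recombinant cytokine to control medium at the measured concentration to test sufficiency, and use this to confirm that the antibody blocks. Freeze single-use aliquots of medium while the fibroblasts last, normalised to cell number.

Knocking down or knocking out the receptor in the recipient line is a cheap independent confirmation, and the better first choice if no good neutralising antibody exists. It is less conclusive when several ligands share that receptor or migration needs baseline signalling.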